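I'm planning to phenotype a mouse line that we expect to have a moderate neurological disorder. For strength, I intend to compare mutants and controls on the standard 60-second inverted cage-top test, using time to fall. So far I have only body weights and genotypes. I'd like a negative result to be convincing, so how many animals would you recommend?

No number will make that negative convincing. Impaired mice may hang just as long as controls by remaining stationary and securing themselves with hind paws and tail. Film the test and score movement, paw hooking and tail wrapping, especially since this pattern is documented in only one line.

Plan a second task too, using a single 3 mm rod between posts over padding. Across three one-minute trials, record falls, lifting of the hindquarters and travel, with reaching a post counted as success. That exposes deficits a grid can hide, although it tests coordination along with strength.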